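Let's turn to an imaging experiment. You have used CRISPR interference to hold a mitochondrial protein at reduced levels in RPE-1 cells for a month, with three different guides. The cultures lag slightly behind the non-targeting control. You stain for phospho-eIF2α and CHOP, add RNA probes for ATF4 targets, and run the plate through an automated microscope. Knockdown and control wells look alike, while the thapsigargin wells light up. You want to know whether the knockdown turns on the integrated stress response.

Those bright wells show that your microscope can see a cell in crisis. But could it see a faint response after a month of adaptation? You haven't tested that. Feedback may flatten both the phosphorylation and the transcripts, whichever instrument you use to look at them.

So ask how much ATF4 is being translated. Put its two upstream open reading frames ahead of a red fluorescent protein, and drive GFP from another copy of the same promoter. Now every cell carries its own reference. Transduce fewer than half the cells, sort identically, and take 5,000 or more per sample through a flow cytometer on each of four days. Divide each median red/GFP ratio by that day's vehicle-treated, non-targeting value.

You want to see three things. The result stays above 1 across guides, the inhibitor ISRIB brings it down, and so does a cDNA that the guides cannot silence. Give the control cells ISRIB too, and make sure you aren't just watching green fade. Experience with this assay is limited, so those checks have to carry your argument.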